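Ordinary mouse chow holds enough vitamin A to switch on a protein called Stra6 in brain vessels. Delete the receptor responsible, and plenty of Stra6 remains weeks later, possibly left over from before. Rear mice without the vitamin, delete, then feed it, and very little appears. An organism's earlier life can disguise how much it needs a gene.

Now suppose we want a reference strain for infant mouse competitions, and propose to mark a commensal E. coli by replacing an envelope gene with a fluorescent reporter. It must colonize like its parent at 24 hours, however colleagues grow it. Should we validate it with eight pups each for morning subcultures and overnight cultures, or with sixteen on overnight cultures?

Think of the flask as the rearing diet, and the replaced gene as the receptor. A night in spent broth could hide the loss, and we would distribute a handicapped reference. Unlike the mouse work, though, we need both histories, because colleagues will use both.

So take the first design. An envelope mutant can look normal when stationary and colonize almost normally, yet fail badly when given during exponential growth. Nobody knows how often. Image both inocula, match their viable doses, and correct each pup's output ratio by the plated input ratio. Accept the strain only if both competitive indices lie near one.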